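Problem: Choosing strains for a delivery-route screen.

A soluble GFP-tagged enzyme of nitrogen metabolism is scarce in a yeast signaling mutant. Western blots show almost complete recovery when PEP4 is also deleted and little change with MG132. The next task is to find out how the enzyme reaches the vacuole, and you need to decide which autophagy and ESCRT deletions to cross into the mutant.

A strain list drawn up now would assume a journey that the enzyme may never make. Removing Pep4 could shift amino acid pools and TORC1 activity, switching off degradation elsewhere. This explanation is untested, but autophagy and ESCRT deletions also disturb nutrient supply, so even hits could mislead.

Before making crosses, do the following.

1. Image wild type, the mutant, pep4Δ and the double mutant with CMAC. Measure whether the recovered signal is vacuolar or cytoplasmic.
2. Look for luminal fluorescence and a 27 kDa GFP band in the mutant that retains Pep4, using an endocytosed GFP-tagged transporter as a positive control. Free GFP / (free GFP + full-length fusion) should exceed the wild-type value and drop without Pep4.
3. Run extracts with and without phosphatase treatment. Reduced phosphorylation after PEP4 deletion suggests an upstream effect.

Start the screen if you find both vacuolar accumulation and Pep4-dependent GFP release. If the enzyme recovers in the cytoplasm, record its degradation site as unresolved and first investigate how Pep4 affects its stability.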